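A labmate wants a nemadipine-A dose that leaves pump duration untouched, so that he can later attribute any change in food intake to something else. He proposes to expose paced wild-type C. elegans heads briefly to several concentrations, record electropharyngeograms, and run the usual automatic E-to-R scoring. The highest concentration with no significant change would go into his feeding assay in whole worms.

This rule could select a dose that prolongs pumps. Brief treatment can leave E-to-R apparently unchanged although nemadipine-A lengthens contractions filmed in paced, intact worms. Measuring to the later r spike may expose this, on limited evidence. Outcomes vary across labs, so he should check by hand-scoring E-to-r beside E-to-R on the same pumps and rejecting doses that lengthen either. He should then film the grinder in paced whole worms at the feeding assay's dose and exposure. If contractions lengthen, he should lower the dose, and if they hold steady, he can proceed.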